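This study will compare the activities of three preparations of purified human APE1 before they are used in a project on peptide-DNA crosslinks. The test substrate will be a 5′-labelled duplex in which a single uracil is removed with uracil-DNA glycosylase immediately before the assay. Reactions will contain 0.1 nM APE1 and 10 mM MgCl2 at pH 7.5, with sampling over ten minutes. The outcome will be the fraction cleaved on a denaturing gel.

Activity is conventionally measured in one high-magnesium buffer, which can make a cleavable lesion appear resistant. That happens with a dipeptide-thiazolidine adduct, which APE1 cuts slowly at 0.1 mM MgCl2 and pH 6.8 but hardly at all under standard conditions. Here, the glycosylase leaves an ordinary abasic site, and 0.1 nM APE1 cleaves such sites within ten minutes in standard buffer. No second buffer is needed. We will subtract the no-enzyme background and compare the preparations by their initial rates under the planned conditions.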